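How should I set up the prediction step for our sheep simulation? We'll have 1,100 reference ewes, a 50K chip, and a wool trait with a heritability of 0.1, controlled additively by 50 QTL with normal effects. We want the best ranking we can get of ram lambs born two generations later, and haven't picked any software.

Start from the fact that most of your signal will sit in a few places. Methods that spread their attention uniformly get little benefit from that, while those that narrow their search can. On your chip, trees can probably capitalise on markers flanking the largest QTL, so defaulting to GBLUP risks choosing worse rams.

Include a tuned random forest. With around 50 QTL it can beat GBLUP despite complete additivity, and your small flock and low heritability count in its favour. Tune on one replicate, run both models on another 20, and choose by paired differences in correlation with true breeding values. Bayesian variable selection also exploits sparsity and is worth entering. Rerun the comparison if you raise the QTL count, even to 100, because the forest loses accuracy with more loci while GBLUP keeps nearly all of its own.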